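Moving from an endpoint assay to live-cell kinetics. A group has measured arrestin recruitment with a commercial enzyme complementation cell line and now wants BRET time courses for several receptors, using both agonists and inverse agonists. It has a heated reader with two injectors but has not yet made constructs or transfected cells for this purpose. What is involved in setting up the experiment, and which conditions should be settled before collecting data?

Tag each receptor's C terminus with RLuc8 and coexpress Venus-beta-arrestin 2 in HEK293 cells. Verify surface expression and signalling, then titrate acceptor DNA from 2 to 20-fold excess. Read at 48 hours in white, coated plates, using HEPES-buffered HBSS at 37 °C.

First settle expression, substrate lifetime and sampling interval for each receptor. Fresh 5 µM coelenterazine h suits runs of about 30 minutes, while longer ones favour enduRen, preloaded for at least 90 minutes. Record five minutes of baseline, inject warm ligand gently, and subtract time-matched vehicle injections, including donor-only controls.

Inverse agonists need measurable basal recruitment, so check that early. Otherwise, use a G protein assay. With the tags reversed, excess constitutively active receptor can pre-recruit arrestin and mask agonists. In that format, titrate each receptor's DNA over a thousandfold range at fixed arrestin, since agonists may need low expression and inverse agonists high.

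The second injector can deliver a blocker to test reversal. Expect potencies to differ from the complementation assay, which accumulates signal.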